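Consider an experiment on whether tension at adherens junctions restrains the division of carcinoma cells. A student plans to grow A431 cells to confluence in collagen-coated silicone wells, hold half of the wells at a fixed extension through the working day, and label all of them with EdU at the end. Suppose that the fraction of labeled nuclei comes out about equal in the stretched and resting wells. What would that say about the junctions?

The usual reading is that junctional tension has no effect, but this comparison measures only the sum of everything stretch does. Confluent A431 cells show no clear change under sustained stretch alone, yet show a junction-dependent fall in EdU incorporation when stretched with a focal adhesion kinase (FAK) inhibitor. Stretch activates FAK, whose growth-promoting signal probably offsets the junctional one. Results differ between labs, so test your own cultures as follows.

First, prepare four matched groups to run together: static and stretched with vehicle, and static and stretched with 10 µM PF-573228. Start treatment two hours before stretch and maintain it throughout, in the static wells too. Apply 20% uniaxial stretch for six hours, then hold it for two more with 10 µM EdU. In parallel wells, verify that stretch raises FAK Tyr925 phosphorylation and that the drug prevents the rise.

Next, calculate for each treatment:

R = stretched EdU-positive fraction ÷ matched static EdU-positive fraction.

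With the FAK rise blocked, a lower R under inhibitor than under vehicle fits masking, although the drop may not be the whole junctional effect. Similar values mean that the inhibitor reveals nothing extra. If cells detach or static labeling is near zero, the run is inconclusive. Confirm any drop by blocking FAK a second way, since the drug could itself make cells sensitive to stretch.

Finally, compare α-catenin and control knockdowns, static and stretched, all under the same inhibition. Loss of the drop after α-catenin knockdown shows that it depends on junctions. A drop that survives a partial knockdown does not exclude them, as some junctions may remain.

The student should report equal labeling as no clear net effect of stretch, and run the inhibited pairs and knockdowns before judging the junctions.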